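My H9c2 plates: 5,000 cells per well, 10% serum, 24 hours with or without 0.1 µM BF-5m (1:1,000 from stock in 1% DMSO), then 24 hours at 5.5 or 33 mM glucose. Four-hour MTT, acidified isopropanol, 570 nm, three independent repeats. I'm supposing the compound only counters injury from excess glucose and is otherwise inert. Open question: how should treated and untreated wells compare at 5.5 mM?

I start from the fact that 5.5 mM is normal glucose, so a compound that only counters excess-glucose injury has nothing to rescue there. Any difference would have to come from something else in the treated wells.

The solvent is one candidate, since DMSO can both injure cells and scavenge radicals. But the stock is only 1% DMSO, and diluting it a thousandfold leaves 0.001%, or about 0.14 mM. Effects on viability generally need roughly 0.1–1% or more, at least a hundred times as much. Even if the untreated wells receive no vehicle, I can't see that trace moving the signal measurably.

Next I wonder whether something runs out or saturates and makes the wells look alike artificially. Assuming a 96-well plate and doubling every day or two, 5,000 cells become roughly 10,000–25,000. A 100 μl volume at 5.5 mM holds 550 nmol of glucose, while consumption at a rough 5–10 pmol per cell per day removes about 50–250 nmol during the final day, so they shouldn't starve. They may approach confluence, which could soften a small growth effect, but those numbers are ordinarily within the working range of a four-hour MTT assay. Substantial toxicity would still show.

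So I expect treated and untreated wells at 5.5 mM to give essentially the same absorbance at 570 nm, with BF-5m at about 100% of control, within ordinary scatter of roughly 5–10%. Protection should appear only at 33 mM, where, to the extent that high glucose lowers the signal, treated wells should move back towards the normal-glucose value. A consistent rise or fall at 5.5 mM would call the compound's assumed inertness into question, since the DMSO is far too dilute to be a likely cause.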